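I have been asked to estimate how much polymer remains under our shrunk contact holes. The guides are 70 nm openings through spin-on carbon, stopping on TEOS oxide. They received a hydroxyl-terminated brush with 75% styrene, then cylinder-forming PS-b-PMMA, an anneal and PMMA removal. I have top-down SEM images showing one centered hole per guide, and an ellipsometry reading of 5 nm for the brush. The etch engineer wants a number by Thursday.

I should provisionally allow for tens of nanometers of PS, then measure it by cross-sectional TEM. Quoting 5 nm assumes that the cylinder reaches the brush. But a styrene-rich brush can make carbon PS-wetting while leaving TEOS PMMA-wetting. That floor collects its own PMMA layer, whose attached PS blocks pile up into a plug beneath the cylinder, hidden from my SEM.

I will also anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed coupons of both materials, using bare oxide as my PMMA-wetting reference. Islands on carbon with holes on TEOS would predict the plug.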